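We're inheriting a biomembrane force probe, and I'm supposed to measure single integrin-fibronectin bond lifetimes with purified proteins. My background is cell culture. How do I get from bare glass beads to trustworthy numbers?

Start by learning on a known pair, ideally with a day's coaching from the previous owner, and allow two to three months.

1. Clean 2 µm borosilicate beads, treat with mercaptosilane, and store dry.

2. Couple proteins through NHS-PEG-maleimide in amine-free buffer. Probe beads get fibronectin fragment III7-10 plus streptavidin. Target beads get integrin, preferably captured by its tag for orientation. Block with BSA.

3. Biotinylate fresh red cells, swell them in hypotonic buffer, aspirate one, and attach a probe bead at its apex.

4. Set stiffness near 0.3 pN/nm, calculated from suction and the pipette, cell and contact radii. Zero the pressure daily by finding where a free bead stops drifting inside the pipette.

5. Touch at 15 to 20 pN for 0.1 seconds. Dilute the ligand until under 20% of touches adhere, giving roughly 90% single bonds.

6. Confirm that ligand-free beads and EDTA reduce adhesion to a few percent. Manganese at 1 to 2 mM is your positive control. Also test beads incubated with protein but lacking the linker, since adsorbed protein may bind once and pull off. Take lifetimes only from bead pairs that adhere repeatedly.

7. Retract at about 1,000 pN/s and clamp at 5 to 40 pN. Collect at least 50 lifetimes per force bin across three preparations, rejecting multistep ruptures and drifting baselines.

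8. Fit survival curves, allowing for multiple components and censoring bonds that outlast the recording.

Keep cations and temperature fixed, and reproduce published α5β1 catch bond behavior before trying anything new.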